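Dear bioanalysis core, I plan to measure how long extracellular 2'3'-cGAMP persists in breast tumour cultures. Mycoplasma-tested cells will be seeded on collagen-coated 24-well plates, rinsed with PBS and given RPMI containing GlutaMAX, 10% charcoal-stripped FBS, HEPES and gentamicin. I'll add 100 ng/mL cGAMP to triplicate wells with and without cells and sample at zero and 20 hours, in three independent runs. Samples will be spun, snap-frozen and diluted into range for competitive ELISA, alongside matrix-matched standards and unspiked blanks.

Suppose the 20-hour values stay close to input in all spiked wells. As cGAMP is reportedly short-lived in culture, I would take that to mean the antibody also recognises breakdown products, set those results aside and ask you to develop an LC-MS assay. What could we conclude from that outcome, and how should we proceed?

A flat result could mean either that the antibody sees breakdown products or that the cGAMP never broke down. The molecule is chemically stable at culture pH and temperature. Its short extracellular life depends mainly on ENPP1, an enzyme supplied by serum and by some tumour cells, so the first question is whether your cultures contain enough activity.

The serum deserves the closest look. Charcoal stripping removes more than steroids, can alter protein and metal content, and often involves heating. ENPP1 needs zinc and calcium, while RPMI contains no added zinc and relatively little calcium. Your medium may therefore degrade cGAMP much more slowly than medium with untreated serum, although this will depend on the lot. The PBS rinse also removes enzyme the cells have already released, and breast lines vary widely in surface ENPP1. Wells with and without cells could thus both retain intact cGAMP.

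Cross-reactivity seems less likely, because hydrolysis opens the ring and ultimately yields AMP and GMP, which a useful cGAMP antibody must distinguish from its target. Matrix interference is covered by your standards and blanks. Collagen, HEPES, GlutaMAX and gentamicin have no obvious means of protecting cGAMP at normal concentrations, and adsorption would lower the readings. Evaporation could conceal a modest loss, but hardly extensive degradation. Your dose, roughly 150 nM, is also too low to overwhelm appreciable enzyme activity.

I would keep the results and provisionally read them as little net loss over 20 hours in this particular medium, without assigning a half-life. I am fairly confident that discarding real persistence is the greater risk, though less sure that stripping would be the cause. Before commissioning LC-MS, add one control experiment, incubating cGAMP in your medium, in medium with untreated FBS, and with recombinant ENPP1 in its preferred buffer, each against matched standards. Loss of signal after digestion would largely exclude cross-reactivity, while loss with untreated serum would implicate your serum. LC-MS becomes worthwhile if the signal survives demonstrably active enzyme.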